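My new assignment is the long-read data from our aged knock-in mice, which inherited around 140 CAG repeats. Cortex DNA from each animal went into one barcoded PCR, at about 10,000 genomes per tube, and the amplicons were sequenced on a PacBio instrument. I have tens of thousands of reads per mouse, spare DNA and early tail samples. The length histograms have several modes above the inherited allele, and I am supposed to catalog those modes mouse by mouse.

The depth looks comforting, but what am I counting? These reads are copies made in one tube. A mode with share f, from N templates of which a fraction e amplify, has a sampling coefficient of variation near 1/√(Nef). For a 3% mode, that is about 6% if everything amplifies and nearly 60% if only 1% does. I don't know e, and deeper sequencing or bootstrapping the reads would only describe the same tube again.

The evidence for wandering peaks is sparse, comes from capillary traces, and leaves the cause open. Still, my libraries share the PCR step, so I need to go back to the DNA.

1. I'll amplify a few representative samples eight times each, with a separate barcode for every reaction. Resequencing one library will show the noise added after PCR.
2. I'll give every mouse at least four independent PCRs, since a stable mode in one animal cannot vouch for another's. If the pilot standard deviation s and my target standard error d demand more, I'll use n = (s/d)².
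3. I'll get inherited length and baseline width from the tails, so that I don't mistake stutter for populations.
4. I'll convert each barcode's histogram to proportions and add Gaussians until about 98% of the area is covered. Merging barcodes first would hide the disagreement I need to see.
5. I'll match modes using a window much narrower than their separation. Each entry gets mean position, height and area, their standard deviations, and the number of PCRs containing it.
6. I'll mark modes that are sporadic or missing from the averaged histogram. Where little survives, that mouse gets an averaged distribution and expanded fraction.

I'll also rerun some samples with triple the DNA, where real modes should hold their places. Known mixtures of two lengths will show how much we undercount the longer molecules.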